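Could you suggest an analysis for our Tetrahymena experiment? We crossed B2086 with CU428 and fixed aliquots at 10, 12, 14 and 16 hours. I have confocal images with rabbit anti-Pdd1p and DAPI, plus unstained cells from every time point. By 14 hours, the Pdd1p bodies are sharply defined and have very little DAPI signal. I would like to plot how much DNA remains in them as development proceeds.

Please restain your spare cells before making that plot. These bodies bind anti-DNA antibody intensely even while looking nearly empty with DAPI. Their DNA is probably concentrated, so your curve could suggest a loss that has not happened. Nobody knows why, and propidium iodide cannot be assumed to fix it.

1. Start with the 12- and 14-hour aliquots, since few bodies may remain at 16 hours.
2. Add a mouse antibody that recognizes double-stranded DNA regardless of sequence to your existing stains. Titrate it and the permeabilization until contrast holds steady.
3. Trace bodies from Pdd1p in single sections, filling any holes in the nuclear mask.
4. Divide mean body signal by mean nucleoplasmic signal, subtracting background from both. Plot antibody and DAPI ratios from the same regions, expecting values above and below 1, respectively.
5. Verify that DNase or omission of the anti-DNA antibody removes its signal, while RNase does not.
6. On parallel slides, hybridize a fluorescent probe to a repeated eliminated element, then stain Pdd1p. Overlap demonstrates its presence but cannot establish excision.

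This approach rests on qualitative imaging, so label your axis "relative staining."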